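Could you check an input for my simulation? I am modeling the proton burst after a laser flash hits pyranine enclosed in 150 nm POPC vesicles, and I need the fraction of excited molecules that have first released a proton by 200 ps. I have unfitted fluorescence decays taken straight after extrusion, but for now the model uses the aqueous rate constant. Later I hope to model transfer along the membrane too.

Replace the aqueous 9 ns⁻¹ with a provisional 5 ns⁻¹, because entrapment can nearly halve the rate, apparently through dye–lipid interaction. Ignoring recombination, the released fraction is 1 − exp(−kt), so your 200 ps estimate falls from about 83% to 63%. Support for this rate is slim, and your existing decays cannot test it because unencapsulated dye dominates them. Gel-filter, remeasure promptly, and fit the early decay with k floating and the instrument response included. Get the surface parameters from lipid-linked pyranine, since the soluble dye does not track them reliably.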